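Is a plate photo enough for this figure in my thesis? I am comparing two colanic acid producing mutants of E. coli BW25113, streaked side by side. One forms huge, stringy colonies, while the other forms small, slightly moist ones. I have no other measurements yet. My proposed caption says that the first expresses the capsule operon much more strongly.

**Best answer:** The photo supports "more mucoid," but it leaves expression unresolved. Slime can largely reflect polymer that cells have let go, and your slightly moist mutant might express the operon far more while keeping its capsule anchored. Either could come out ahead.

For that caption, you need wza RT-qPCR under matching growth conditions, normalized first to 16s rRNA and then to BW25113. Watch the harvest, because capsule-coated cells can resist centrifugation. If ten minutes at 3,300 × g leaves cloudy liquid, extract from whole culture so that you keep those cells.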